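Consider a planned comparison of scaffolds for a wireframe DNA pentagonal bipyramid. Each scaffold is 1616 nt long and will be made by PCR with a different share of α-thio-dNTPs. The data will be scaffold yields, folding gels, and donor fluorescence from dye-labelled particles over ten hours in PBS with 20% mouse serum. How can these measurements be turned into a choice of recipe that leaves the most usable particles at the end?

A usable particle has to be synthesised, fold, and survive. For a substitution level p, let Y(p) be the amount of scaffold made, F(p) the fraction that folds, and S(p) the fraction of folded particles remaining at ten hours. The usable amount is then

N(p) = Y(p) × F(p) × S(p).

A PCR gel measures only Y. More reactions can make up for a low Y, so the choice should rest on F and S.

These do not simply rise with p. Phosphorothioate linkages slow many nucleases, but at 35% or more, folding and serum survival can both be worse than at 20%, while even 50% still yields scaffold. Misfolding is a likely cause of the poorer survival, but folded particles may instead be weaker in low magnesium. Since that is unsettled, S cannot be predicted from F, and each needs measuring.

1. Make scaffolds with 0%, 20% and 35% of each dNTP replaced. With 200 µM total dNTPs, 20% means 40 µM ordinary nucleotide and 10 µM analogue for each base.
2. Gel-purify them and anneal equal amounts overnight with a tenfold staple excess in TAE with 12 mM MgCl₂.
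3. Estimate F from the share of scaffold in the folded band, checking shapes by atomic force microscopy if available.
4. Incubate replicates in serum and matched nuclease-free buffer. The buffer reveals losses that need no nuclease.
5. Calculate E = 1 − I(DA)/I(D) from donor intensity in doubly labelled and matched donor-only particles. Finish with DNase to obtain the fully digested value.
6. Estimate S as [E(10 h) − E(digested)]/[E(start) − E(digested)]. This reflects only the labelled sites.

At 20%, survival can be roughly twice that of the unmodified control, at little to moderate cost in Y, although nearly half the particles may still be lost. This level is not established as an exact optimum. Choose 20%, and move higher only if F stays good and S improves.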